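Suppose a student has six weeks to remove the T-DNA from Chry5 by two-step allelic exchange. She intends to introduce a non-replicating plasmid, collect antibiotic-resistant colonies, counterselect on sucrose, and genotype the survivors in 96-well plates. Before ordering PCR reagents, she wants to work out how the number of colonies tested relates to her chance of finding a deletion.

A deletion requires one crossover in each arm. Let f be the fraction of tested colonies descended from true integrants, and d the fraction of those that resolved to a deletion. Assuming independent picks, N colonies give

P(at least one deletion) = 1 − (1 − fd)^N.

The usual budget also assumes that f is near one. At this locus, however, a suicide donor can yield no detectable crossovers. As f approaches zero, so does P for any practical N, however strong the counterselection.

She should therefore establish that integrants exist. A no-DNA plate tests selection, a replicating plasmid with the same resistance tests delivery, and junction PCR tests integration.

A replicating donor offers another route. Spectinomycin resistance and GFP between its arms mark the replacement, while sacB and a red chromoprotein mark the backbone. After unselected growth, green, non-red colonies on spectinomycin and sucrose are candidates for PCR from outside both arms. This design can recover the Chry5 deletion, though whether replication or easier detection is responsible is unknown.

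Given good controls and no integrants, she should spend her remaining weeks on that donor instead of increasing N.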